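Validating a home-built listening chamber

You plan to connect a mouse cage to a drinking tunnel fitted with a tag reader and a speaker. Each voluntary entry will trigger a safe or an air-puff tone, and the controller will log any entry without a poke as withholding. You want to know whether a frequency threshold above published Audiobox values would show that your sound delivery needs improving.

Blaming the speaker could mistake a scoring difference for an acoustic fault. In the Audiobox, including very brief pokeless visits increases false alarms and thresholds, and your controller scores them identically.

Check your tunnel's pre-training durations for a separate brief peak. If one exists, rescore without any entries at or below it, whatever the tone or outcome. Compare brief-entry shares per tone with pre-training, because a rise suggests that the filter removes real avoidance. Report both thresholds and the excluded shares, and judge the hardware against published values scored the same way.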